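An immunologist vaccinating mice would naturally expect T cells against a tumour self-antigen to peak alongside those against the vaccine's carrier. They can instead keep multiplying for weeks, possibly because they start out rare, so an early screen discards a useful antigen. Any test timed for a prompt response can mistake lateness for absence.

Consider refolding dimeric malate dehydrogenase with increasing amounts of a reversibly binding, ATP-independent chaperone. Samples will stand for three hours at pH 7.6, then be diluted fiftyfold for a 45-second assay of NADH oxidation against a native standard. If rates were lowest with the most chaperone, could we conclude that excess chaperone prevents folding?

The native standard sets the schedule here, as the response to the carrier does in mice, and chaperone-rich samples may be the late responders. With the enzyme GAPDH and the chaperone trigger factor, bound subunits can be nearly native, but rebinding in the cuvette delays their assembly. Initial rates therefore miss more of the yield as chaperone rises. For malate dehydrogenase this is only a suspicion, but it leaves the conclusion unsupported.

To settle it, record the highest concentration every 10–15 seconds with ample substrate, trying 30–60 minutes, since such lags can exceed ten. Delayed assembly should give an accelerating fall in absorbance, with a lag that shortens with more enzyme at a fixed chaperone ratio. Follow every sample until its slope stops increasing, and calculate yield from its steepest linear segment relative to the native standard's, subtracting the blank from both.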